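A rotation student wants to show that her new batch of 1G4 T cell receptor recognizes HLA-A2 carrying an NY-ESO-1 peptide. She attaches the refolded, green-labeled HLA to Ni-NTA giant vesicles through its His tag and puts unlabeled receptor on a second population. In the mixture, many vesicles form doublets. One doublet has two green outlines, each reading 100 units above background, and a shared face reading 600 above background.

Refolded, dye-labeled class I MHC can join Ni-NTA vesicles and concentrate between them with no receptor present.

**Question 1. Is protein enriched in this doublet?**

Yes. Divide the shared face by the sum of the two outlines: R = 600 / (100 + 100) = 3. Superimposed membranes alone would read 200, giving R = 1. A lipid dye should give about 1, which rules out extra membrane.

**Question 2. Does this show that her receptor works?**

No. Both outlines are green, so both vesicles carry HLA, and the same patch could appear with completely inactive receptor. Having no recognized homophilic interaction does not make HLA inert. Nor would a blank CD2 control settle the matter, because self-binding differs between proteins.

**Question 3. What should she do next?**

Above all, she should measure R for HLA vesicles by themselves, at unchanged loading, across three or more preparations. She should check receptor vesicles alone for adhesion too. She can then add a red lipid dye to the receptor population and assess green–red contacts separately, with the green–green baseline reported alongside.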